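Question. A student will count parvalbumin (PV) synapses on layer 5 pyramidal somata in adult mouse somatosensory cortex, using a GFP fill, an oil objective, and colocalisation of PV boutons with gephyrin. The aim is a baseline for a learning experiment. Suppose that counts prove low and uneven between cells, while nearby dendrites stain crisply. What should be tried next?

Model answer. The procedure treats the absence of one signal as the absence of the object. Wherever real objects can go unmarked, such a rule undercounts, and the total fluctuates with the marking. Fishing records show this: if a port visit is recognised only by a position transmitted inside the harbour, silent transmitters erase visits. Landing receipts provide independent evidence of them.

Here the synapse is the visit and gephyrin the transmission. Crisp dendritic staining at the same depth argues against a failed stain. The student could be mistaking differences in scaffold content for differences in innervation.

Roughly 20–35% of verified inhibitory synapses on pyramidal somata can have no detectable gephyrin, with small boutons most affected. The evidence is mixed across laboratories, so the next experiment should test this explanation. Identify all PV/VGAT boutons touching the soma, blind to gephyrin. Since touching alone admits bystanders, require GABA-A receptor α1 between bouton and soma, with distance limits tested against shifted channels. Examine some gephyrin-negative contacts by serial electron microscopy, where true ones should show synaptic specialisations. Then report appositions, confirmed synapses and the gephyrin-positive fraction for each cell, without a fixed correction factor.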